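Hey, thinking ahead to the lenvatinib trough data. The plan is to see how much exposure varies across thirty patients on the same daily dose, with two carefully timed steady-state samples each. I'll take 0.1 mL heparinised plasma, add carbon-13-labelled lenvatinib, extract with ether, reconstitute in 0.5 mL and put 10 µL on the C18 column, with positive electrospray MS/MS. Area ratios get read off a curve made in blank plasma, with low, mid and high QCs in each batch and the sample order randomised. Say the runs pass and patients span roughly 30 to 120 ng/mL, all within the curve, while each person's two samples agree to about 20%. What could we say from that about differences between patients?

The useful comparison is between the fourfold spread across patients and the roughly 20% difference within each person. That 20% already includes assay imprecision, small timing errors and day-to-day biology, so those can account for only a small part of the spread.

One person's plasma could suppress ionisation more than another's, and do so in both samples. But your carbon-13 standard co-elutes with lenvatinib and experiences the same suppression or enhancement, so the effect cancels in the area ratio. Because it goes in before the ether, it also corrects for extraction recovery. Matrix effects aren't a credible source of a fourfold range here, and passing QCs and randomised order take care of batch drift.

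I'd report each patient's mean, the overall geometric mean and range, and between- and within-patient CVs from a mixed model on log concentrations. As a rough estimate, a fourfold range among thirty people corresponds to a between-patient CV of about 35%, if the distribution is approximately log-normal. Differences in clearance, absorption, body size, protein binding or interacting drugs could all contribute, and you can explore those against the clinical records.

You could say that patients on the same dose have real, reproducible differences in total lenvatinib trough exposure, spanning about fourfold, with variation between patients clearly exceeding variation within them.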